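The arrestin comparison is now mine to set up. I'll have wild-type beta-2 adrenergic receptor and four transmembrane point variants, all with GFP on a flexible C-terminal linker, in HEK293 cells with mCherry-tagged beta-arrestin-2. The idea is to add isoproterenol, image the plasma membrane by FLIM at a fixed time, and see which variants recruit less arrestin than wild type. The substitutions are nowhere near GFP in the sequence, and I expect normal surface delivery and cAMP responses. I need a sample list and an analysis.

Five receptor fusions means five donors, and I shouldn't assume that they share a lifetime. A GFP-tagged receptor mutant can reach the membrane, signal properly and still have a donor-only lifetime several tenths of a nanosecond from wild type. That is true of a TGR5 construct, which gives me no odds for my own receptor but does mean that cAMP and surface checks can't settle the question.

Suppose one variant rested at 2.75 ns and arrestin pulled it to 2.50 ns. That is about 9% FRET, yet against a wild-type baseline of 2.50 ns I'd report no recruitment. An offset in the other direction would make a poor recruiter look good. Neither result would necessarily look odd.

The essential thing, then, is to prepare each receptor with and without mCherry-arrestin in every session, using the same GFP plasmid for both. Both dishes get the same agonist treatment and timing.

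Next I'll compare donor-only lifetimes in about ten cells per receptor, selecting plasma membrane throughout and leaving the acquisition settings alone. I'd consider a common reference only if the spread were small beside the least change in FRET that I want to detect.

For each receptor I'll calculate E = 1 − τDA/τD. Here τDA is its amplitude-weighted lifetime with tagged arrestin, and τD is its own amplitude-weighted lifetime without. Any whole-decay analysis will likewise use that receptor's donor-only decay. The figure will compare efficiencies, since a plot of raw lifetimes would confound recruitment with starting values.

If a baseline does differ, I'll record that fusion's emission spectrum. A spectral shift would mean correcting any sensitized-emission measurements and rechecking the Förster radius before quoting a distance.

The sample list is ten dishes per session, with each variant scored against itself.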